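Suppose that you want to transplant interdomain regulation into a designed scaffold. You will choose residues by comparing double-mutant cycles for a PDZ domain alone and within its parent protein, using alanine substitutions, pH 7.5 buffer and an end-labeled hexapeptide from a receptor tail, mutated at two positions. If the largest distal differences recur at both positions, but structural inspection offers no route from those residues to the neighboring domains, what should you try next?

All the evidence for these residues would come through one abbreviated version of the binding partner. An energetic coupling describes everything assembled in the measurement, and a difference between two proteins need not survive a change in what they bind.

Here the assembly includes six receptor residues and a dye. Searching harder for a pathway assumes that the neighbors impose these couplings regardless of ligand, which may overstate their influence and send the wrong residues into the design. Recurrence at a second position doesn't settle this, since both positions lie in the same short peptide. Even such recurring couplings can disappear on extension, with little change in affinity. Why is unknown, as is how widely it happens.

The next experiment is therefore a length control. Extend the peptide to about fifteen residues with the receptor's own sequence, and repeat the candidate cycles, plus some near-zero ones, in both constructs with identical mutations. Check whether the number of kinetic phases changes, and calculate Kd = koff/kon from phases belonging to one conformation. Compare the multidomain-minus-isolated differences between peptides, with propagated errors. Report those that vanish as specific to the hexapeptide complex, and pursue those that persist for the design.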